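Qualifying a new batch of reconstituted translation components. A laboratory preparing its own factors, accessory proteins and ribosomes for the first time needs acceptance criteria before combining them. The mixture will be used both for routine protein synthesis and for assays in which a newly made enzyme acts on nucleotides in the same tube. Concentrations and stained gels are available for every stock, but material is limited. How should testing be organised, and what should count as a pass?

Test in stages, with separate acceptance criteria for protein synthesis and for nucleotide assays. A stock can look pure and translate well while carrying enough kinase or phosphatase to ruin the second use.

First, screen small pools at working concentration for RNase, DNase and nucleotide turnover, splitting only those that fail. Test ribosomes separately, as they often carry contaminants. RNA and DNA should remain essentially intact over the intended incubation, compared with buffer controls.

Next, assemble 5 to 10 µL reporter reactions beside a commercial or proven mix, titrating magnesium. Reasonable starting criteria are full-length product, at least half the reference yield, replicates within 20% and negligible signal without template. If yield is poor, swap groups of components with the reference where possible.

Finally, run the actual nucleotide assay in the complete mix with no template, an inactive enzyme mutant and a purified enzyme spike. Follow a time course, ideally by HPLC. Aim for background below 10% of the smallest signal you need to measure, and check that added product survives. Deliberately included enzymes, particularly nucleoside diphosphate kinase (NDK), myokinase and creatine kinase, may perform the reaction themselves and need omitting or replacing. If NDK would interfere, also omit trigger factor unless your stock assays clean, since this nonessential chaperone can retain NDK activity despite repurification. Clean other NDK-positive proteins with two stringent affinity passes, and ribosomes with salt and detergent, accepting that yield may fall.

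A batch failing only this last stage can still serve for routine synthesis, so reserve some before further cleaning. Keep stocks separate until they pass, and freeze single-use reference aliquots for qualifying the next batch.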